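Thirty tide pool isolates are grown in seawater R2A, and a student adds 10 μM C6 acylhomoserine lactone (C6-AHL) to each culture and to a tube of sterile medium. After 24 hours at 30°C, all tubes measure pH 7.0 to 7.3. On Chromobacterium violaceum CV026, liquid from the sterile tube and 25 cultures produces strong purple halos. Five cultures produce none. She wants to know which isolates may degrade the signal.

**1. When would incubating AHL in growth medium give misleading results?**

It misleads when the medium alone eliminates the reporter's response. Seawater R2A and casamino acids media can do this, making all isolates seem positive. The remedy in that case is to grow the cells in their medium, then pellet them and incubate with AHL in phosphate-buffered saline.

**2. Does this student need that transfer?**

She does not. Her sterile medium received the same dose and full incubation, yet produced a strong halo. Her batch therefore supports the assay, and every tube finished below pH 7.5. She can read the plates as usual and select the five isolates without halos.

**3. What should she do with those five?**

She should repeat the assay in the same medium, including cells killed for 15 minutes at 100°C. Halo loss with dead cells would suggest adsorption or heat-stable activity. She should then extract with ethyl acetate and use liquid chromatography with mass spectrometry to confirm depletion relative to the incubated sterile control.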